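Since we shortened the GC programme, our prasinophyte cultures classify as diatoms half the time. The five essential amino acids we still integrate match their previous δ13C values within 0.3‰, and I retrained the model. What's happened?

Most likely you dropped isoleucine, so check whether it is still among your five. Diatoms and prasinophytes can overlap on Leu, Lys, Phe, Thr and Val even when these are measured perfectly, and retraining cannot recover the missing information. Isoleucine elutes close to leucine, so a faster ramp can cost you its resolution. Lysine is also easily lost because it elutes late, but these groups usually still separate without it.

1. Test this first on your old data, since the dependence on isoleucine may vary between culture sets. Fit the model with the full set and then with only the current five, recentring each time, and compare the diatom and prasinophyte entries in the leave-one-out confusion matrices. If the confusion appears with five, restore the missing peak by slowing the ramp around leucine and isoleucine, or extending the final ramp and hold if you lost a late peak.

2. If five work on the old data, check the centring. References centred on the original set will be offset from samples centred on five, so recalculate both from uncentred values, with matching columns.

3. If that is consistent, check whether retraining changed the reference set or priors. Equal priors stop a larger diatom group from winning borderline cases.

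Your agreement within 0.3‰ makes a measurement problem with the remaining peaks unlikely. Keep any leftover hydrolysates, since you may only need to rerun the ambiguous samples on the long programme. If the short one has to stay, report a combined diatom and prasinophyte group, and check your old chromatograms to see whether you can save time during the early hold instead.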